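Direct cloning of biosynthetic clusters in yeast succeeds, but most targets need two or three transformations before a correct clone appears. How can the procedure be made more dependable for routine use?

The biggest gain usually comes from cutting the genomic DNA right beside the vector's homology hooks, because yeast recombines free ends far more efficiently than internal sequence. Digest in vitro with Cas9 and one guide per boundary, testing each guide on a PCR product first.

Then standardize the rest:

- Use a URA3/5-FOA counterselection vector, fully linearized between promoter and URA3, to suppress empty clones. Unique 50 bp hooks at that site are cheap, but 1 kb arms flanking the whole cassette may capture GC-rich targets more reliably.
- Titrate each Zymolyase lot, and include a circular plasmid control to expose poor spheroplasts.
- Use 1 to 3 µg of gently prepared DNA, longer than the target, per transformation.
- Run three transformations in parallel and screen pools of ten colonies by PCR.

If a target fails twice with good controls, switch to the long arms, move the hooks or capture it as two overlapping pieces.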